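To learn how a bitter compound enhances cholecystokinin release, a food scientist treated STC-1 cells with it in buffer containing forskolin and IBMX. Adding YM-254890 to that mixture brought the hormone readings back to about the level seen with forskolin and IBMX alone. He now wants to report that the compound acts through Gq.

The conclusion needs a control for the stimulus itself. In GLUTag cells, even 100 nM YM-254890 reduces forskolin/IBMX-driven GLP-1 release, which can mimic receptor blockade, whereas release driven by 300 nM of the phorbol ester PMA is preserved. That may not hold in STC-1 cells, so he should test both stimuli with and without inhibitor, omitting the bitter compound. He should then adopt a spared stimulus, trying PMA first, and compare the compound's percentage enhancement over matching stimulus-only wells in vehicle and inhibitor. Reduced enhancement would then support his claim.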